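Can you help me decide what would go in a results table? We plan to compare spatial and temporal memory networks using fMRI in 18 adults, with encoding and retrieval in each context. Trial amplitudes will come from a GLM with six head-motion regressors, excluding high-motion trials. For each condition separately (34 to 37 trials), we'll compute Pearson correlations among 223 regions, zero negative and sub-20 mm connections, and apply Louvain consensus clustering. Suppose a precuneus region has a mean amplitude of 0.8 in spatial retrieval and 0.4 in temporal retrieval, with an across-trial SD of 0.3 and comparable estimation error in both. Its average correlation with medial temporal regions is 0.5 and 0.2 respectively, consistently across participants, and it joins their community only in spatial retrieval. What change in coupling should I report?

From the precuneus's point of view, each retrieval trial brings a burst of activity, followed over several seconds by a blood oxygenation response. From minute to minute, those responses scatter around 0.8 in spatial retrieval and 0.4 in temporal retrieval. The GLM accounts for the vascular lag, so each estimate still reflects the retrieval event. The correlation then asks whether this region's stronger trials are also the stronger trials in medial temporal cortex.

Could working twice as hard merely make it look better connected? Pearson correlation subtracts each condition's mean, so adding 0.4 to every trial changes nothing. Activation could matter if it lifted trial-to-trial signal further above the noise, but the SD and estimation error are matched. Turning 0.2 into 0.5 through precuneus reliability alone would require roughly a sixfold difference in that reliability, which these numbers exclude.

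The tissue also moves with the head, which could create shared fluctuations. However, motion would have to add substantial covariance selectively during spatial retrieval, consistently across people, despite regression and trial exclusion, and without raising the SD or estimation error. That is unlikely.

The table should report stronger precuneus to medial temporal coupling in spatial than in temporal retrieval: r = 0.5 versus 0.2, a difference of 0.3, or about 0.35 in Fisher z. The paired test and interval should use participant-level z values computed before negative connections are zeroed. Membership of the medial temporal community should be listed as spatial only, with the mean amplitudes shown separately as an activation difference.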